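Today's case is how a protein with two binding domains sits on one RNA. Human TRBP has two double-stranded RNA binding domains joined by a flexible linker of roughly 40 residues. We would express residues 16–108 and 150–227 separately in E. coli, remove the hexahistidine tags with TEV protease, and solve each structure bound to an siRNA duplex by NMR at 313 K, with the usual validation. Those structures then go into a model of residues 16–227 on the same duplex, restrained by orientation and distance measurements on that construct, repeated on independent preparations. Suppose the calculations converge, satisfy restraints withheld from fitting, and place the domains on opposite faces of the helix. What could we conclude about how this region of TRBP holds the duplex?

Our building blocks were solved as separate fragments, so we should ask whether they keep the same structures when joined. For that to fail, the linker or the neighbouring domain would have to remodel a fold or its RNA-binding surface. This is unlikely here. Double-stranded RNA binding domains are compact, independently folding units, our fragments contain the complete domains, and roughly 40 flexible residues transmit little strain between them. We also solved each one bound to RNA, so any adjustment on binding is already included.

More directly, the arrangement comes from measurements on the linked construct. If either domain had changed shape substantially, we would struggle to fit its orientation data with the fragment structure, and the model would be unlikely to predict restraints withheld from fitting. It does predict them, so we can accept the fragments as sound building blocks.

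We can conclude that, under our solution conditions, residues 16–227 of TRBP hold the siRNA with both domains engaged on opposite faces of the same helix. Each domain uses its own RNA-binding surface, and the RNA lies between them, with the linker acting as a tether long enough to allow this placement. The duplex is thus clasped from two sides by two separately folded modules. Convergence shows that the data define this arrangement, and the withheld restraints give us good reason to trust it as a description of the bound two-domain region.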